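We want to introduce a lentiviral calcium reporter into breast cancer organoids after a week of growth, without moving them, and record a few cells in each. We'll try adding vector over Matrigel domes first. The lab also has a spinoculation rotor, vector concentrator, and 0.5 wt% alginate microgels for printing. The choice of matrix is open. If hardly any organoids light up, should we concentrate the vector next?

Your fallback changes the dose while treating the surrounding material as fixed. When a material blocks delivery, more cargo may achieve little, and blending in a second material is easily dismissed because it seems to add another obstacle. Yet a blend's permeability need not resemble that of either ingredient.

Set Matrigel allows almost no transduction, so I expect your first attempt to disappoint. You could then spend a lot of vector, or decide that labeling in place is impossible, while overlooking the printing supplies.

I would change the matrix. In Matrigel mixed 1:1 with those microgels, nearly 90% of breast cancer organoids can be labeled after gelation. You couldn't foresee this from Matrigel or from bulk alginate's tight mesh. Better access is the probable reason, but the mechanism hasn't been shown.

Mix the packed slurry with an equal volume of Matrigel at 4 °C, seed near the surface, and set for 5–10 minutes at 37 °C. Don't increase the alginate, since that alters the mechanics and can change organoid shape. Your reporter and timing need their own pilot, so vary dose and exposure on week-old cultures, with pure Matrigel, suspension-transduced and vector-free controls. A few days later, count both the positive organoids and the recordable cells in each.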